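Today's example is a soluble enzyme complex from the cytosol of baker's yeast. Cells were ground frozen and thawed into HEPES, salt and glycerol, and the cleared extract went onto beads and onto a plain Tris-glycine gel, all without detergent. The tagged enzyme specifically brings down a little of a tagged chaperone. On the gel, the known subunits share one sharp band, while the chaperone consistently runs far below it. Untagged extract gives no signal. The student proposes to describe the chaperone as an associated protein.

Data like these arise when a protein binds a complex loosely, briefly or in small amounts. Beads concentrate the few bound molecules, while the gel shows where most of the protein spends its time.

With a membrane complex, I would stop you before you wrote "associated". You need detergent to extract such a complex, and detergent can take off a real subunit while leaving a perfectly sharp band behind. There you would work down through lower concentrations before classifying or retagging anything. You would then accept co-migration, checked against untagged cells, together with a specific pull-down in either direction, even if the reverse failed.

But think about what was in this tube. These proteins never met detergent, so it cannot have removed anything, and there is nothing to titrate. The ordinary interpretation stands. The chaperone co-precipitates but does not travel with the stable complex, and the student should write "associated", just as proposed. These assays do not behave identically in every lab, so when your turn comes, confirm that your known subunits stay together too.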